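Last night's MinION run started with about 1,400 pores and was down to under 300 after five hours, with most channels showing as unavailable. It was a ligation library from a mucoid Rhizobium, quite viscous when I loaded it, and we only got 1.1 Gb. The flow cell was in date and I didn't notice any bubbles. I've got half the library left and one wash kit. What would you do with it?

I'd assemble what you have before using any more library. For a Rhizobium genome of about 7 Mb, 1.1 Gb is roughly 150-fold coverage, usually plenty for one isolate. Filter to the best 60 to 100-fold and run Flye. If the chromosome and plasmids close, you're done.

The unavailable pores were most likely blocked by exopolysaccharide carried through the extraction, or by very long, tangled DNA. Either makes a library viscous, and the wash helps separate them because its nuclease clears DNA but not polysaccharide. Load 2 µl of wash mix in 398 µl of diluent, leave it for an hour, then add storage buffer and run a flow cell check. Keep the waste channel drained, with the priming and SpotON ports closed whenever you empty it. Recovery to 800 or so pores suggests DNA was doing much of the blocking, while little recovery points to contamination.

If the pores return and you need more data, reprime and load only half of the remaining library, made up to volume with elution buffer and mixed gently until even. Watch the first hour, and wash again when the active pores have halved, since a full kit covers six washes. If the library is still stringy, first try a 0.4 to 0.5× AMPure cleanup, although polysaccharide can follow the beads. Wash them with Long Fragment Buffer, because ethanol damages the motor protein.

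If recovery is poor, don't risk a new flow cell on this library. Extract again from an early log culture in TY, avoiding mannitol media, which encourage slime. Wash the cells once or twice in 1 M NaCl, then use a CTAB extraction or a Genomic-tip. Aim for an A260/230 of 2.0 to 2.2 and reasonable agreement between Qubit and NanoDrop, and shear to about 20 kb before ligation. That is still long enough to span the rRNA operons and most other repeats.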